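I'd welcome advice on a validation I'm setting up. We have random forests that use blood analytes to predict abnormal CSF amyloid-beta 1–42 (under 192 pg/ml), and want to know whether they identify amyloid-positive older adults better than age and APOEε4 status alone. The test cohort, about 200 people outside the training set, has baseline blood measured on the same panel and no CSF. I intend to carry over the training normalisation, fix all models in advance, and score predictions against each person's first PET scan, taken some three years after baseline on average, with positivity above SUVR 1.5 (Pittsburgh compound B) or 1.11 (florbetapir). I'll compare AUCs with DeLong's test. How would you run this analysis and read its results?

Let's follow the blood first. Anticoagulant changes which analytes we recover, tubes adsorb proteins, processing delays let cells release contents, and freezing and reagent lots shift readings. Our carried-over normalisation won't remove new shifts, and forests split on fixed values. But the shifts would have to reorder people substantially to change AUC, and with the same panel we have no particular reason to expect that. We can compare analyte distributions before opening the outcomes.

Next come the tracers, which are given long after the blood draw and cannot affect it. Both bind white matter as well as plaques, florbetapir more so, but separate cutoffs accommodate their different scales, provided we use the matching reference regions.

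Could delayed PET misrepresent baseline CSF? The two agree in roughly 85–90% of people, and only a few percent of negatives convert each year. CSF also tends to turn abnormal first, so the delay can partly close that gap. Reversing our comparison would require many discordant cases favouring one model, whereas modest blurring of both is likelier.

So we run it as planned, applying the paired DeLong test to frozen-model probabilities and reporting each AUC difference with its confidence interval. We name one primary comparison and check it by tracer and scan delay. A clear gain means blood predicts subsequent PET positivity better than age and APOEε4 alone, supporting the CSF-trained signature. With 200 people, gains below roughly 0.05 may go unresolved, so a nonsignificant result would not establish equivalence.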